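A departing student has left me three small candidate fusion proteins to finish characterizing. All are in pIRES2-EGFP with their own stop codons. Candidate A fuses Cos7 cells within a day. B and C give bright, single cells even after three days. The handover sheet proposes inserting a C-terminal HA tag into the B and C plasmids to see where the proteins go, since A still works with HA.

I have not yet established that B and C are inactive. The IRES-GFP cassette can itself obscure weak fusion despite bright cells and extra incubation, and HA could add a second handicap. A may simply be strong enough to tolerate both. Evidence for the cassette effect is thin, but a direct comparison is cheap. I will build all three with no tag and no second cistron, then score both formats at 18 and 48 hours against empty vector and a known fusogen. My calls will come from the plain constructs. Tagging can wait.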